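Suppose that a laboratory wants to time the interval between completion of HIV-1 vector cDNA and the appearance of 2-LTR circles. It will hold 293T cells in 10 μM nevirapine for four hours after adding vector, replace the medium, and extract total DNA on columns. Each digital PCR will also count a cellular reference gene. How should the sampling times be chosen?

Uneven extraction is the familiar concern, but the reference gene corrects for it. The weaker point is that the schedule hangs on release from an arrest. Fresh medium changes the cells' surroundings at once, whereas their interior may take much longer to follow.

Circles can form only from finished cDNA. If sampling is packed into the first few hours, little of either may appear, and the delay could be wrongly assigned to circle formation.

After this dose and duration, synthesis in 293T cells remains inhibited despite the medium change. The cause is unsettled, and allowing for particle decay still overestimates recovery. The laboratory should expect a flat or gently rising curve, especially for late products, and map it before fixing a schedule.

It needs three cultures with matched medium changes: no drug, the pulse, and drug throughout. Early and late cDNA are measured at washout, hourly thereafter and at about 24 hours, on one scale set by the untreated culture. Circle sampling is then placed around the observed rise in late cDNA. If that rise is drawn out, the population is not synchronized, and washout cannot serve as its starting time.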